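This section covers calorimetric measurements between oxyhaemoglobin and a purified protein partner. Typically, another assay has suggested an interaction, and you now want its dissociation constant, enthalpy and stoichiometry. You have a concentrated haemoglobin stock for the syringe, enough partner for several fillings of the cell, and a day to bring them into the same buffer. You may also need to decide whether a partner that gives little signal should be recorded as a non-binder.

Never accept a negative from millimolar oxyhaemoglobin that stood overnight without reductant. Routine dialysis in plain buffer, even at 4 °C, can leave real partners unable to bind, probably because autoxidation yields superoxide and peroxide that alter contact residues.

1. Establish whether the partner needs disulphide bonds, as haptoglobin does. If so, use step 5 without reductant to preserve them.
2. Otherwise, protect both proteins from the start. Dialyse overnight at 4 °C against excess phosphate-buffered saline containing fresh 1 mM β-mercaptoethanol (70 μL neat per litre). Make dilutions and blanks from this dialysate so that all solutions match.
3. At 25 °C, deliver 2 μL injections of roughly 1.3 mM tetramer, equivalent to 5.2 mM haem, into 130–200 μM partner. Record your units, because one partner per αβ dimer corresponds to 0.5 tetramers per partner.
4. Subtract an entire haemoglobin-into-dialysate titration. Tetramers dissociate on dilution, and that heat changes through the run.
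5. Measure in the opposite direction to avoid prolonged concentrated storage. Gel-filter both proteins into identical buffer and promptly inject 600–800 μM partner into 20–40 μM haemoglobin. Subtract a partner-into-buffer blank. The two directions should agree roughly, although a poorly soluble partner may not reach saturation.
6. When sample and blank coincide, examine the storage history before anything else. Replace unprotected material with fresh, protected proteins, because the damage may be irreversible. Normal visible absorbance is no reassurance about side chains.
7. Challenge the original and protected haemoglobin with a known binder. Failure with the original alone shows that handling was responsible.
8. Once the samples are cleared, try another temperature to expose binding with near-zero enthalpy. Follow with pull-down or NMR, since weak binders may give no heat above background.

The basis for step 2 is qualitative and narrow, and oxidation has not been directly demonstrated, so use step 7 to check your own system. Do not assume that EDTA or another reductant will serve. Dilute haemoglobin may need no protection.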